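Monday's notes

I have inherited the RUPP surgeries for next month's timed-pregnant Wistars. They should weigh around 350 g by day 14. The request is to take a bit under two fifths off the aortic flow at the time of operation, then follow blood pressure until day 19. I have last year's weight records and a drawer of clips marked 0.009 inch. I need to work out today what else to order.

Those clips are 0.23 mm, which would practically shut the aorta. I would lose about 85% of flow on placement, whatever the model's reputation for 40%. I need spacers around 0.43 mm, plus 0.38 and 0.48 mm because that starting size is not firmly established. I will borrow a transit-time probe, record below the clip in pilot dams, and work out 100 × (1 − after/before). Then I can nudge the gap until I reach 35–40%. I should also warn the team that the usual hypertension may not follow.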